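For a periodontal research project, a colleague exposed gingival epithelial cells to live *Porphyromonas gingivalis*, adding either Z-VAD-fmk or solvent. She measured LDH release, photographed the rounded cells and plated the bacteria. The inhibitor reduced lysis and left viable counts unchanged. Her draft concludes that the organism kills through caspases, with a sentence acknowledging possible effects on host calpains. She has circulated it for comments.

The draft considers only host off-targets, but this organism secretes cysteine proteases of its own, the gingipains. There is a relevant precedent: Z-VAD-fmk inhibits purified staphopain A, which *Staphylococcus aureus* uses to promote apoptosis-like death in epithelium. Disabling a damaging enzyme need not alter viability, so plating would not reveal it. Whether that happened in these cultures has to be tested.

The most useful addition is a dose series against each purified gingipain, using suitable fluorogenic substrates and covering the concentration used on cells. It needs solvent, no-enzyme and established gingipain inhibitor controls.

She should then measure protection with the parent, protease-deficient and complemented strains, as one minus the ratio of drug to solvent LDH, each corrected for matched uninfected wells. Sampling must continue until the mutant produces enough lysis to compare. Protection against the mutant shows that another target exists. Its disappearance leaves both direct inhibition and downstream caspases possible, so caspase knockouts and imaging of activation before rupture are also needed.

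Meanwhile, the draft should say that the inhibitor reduced lysis through an undetermined target.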